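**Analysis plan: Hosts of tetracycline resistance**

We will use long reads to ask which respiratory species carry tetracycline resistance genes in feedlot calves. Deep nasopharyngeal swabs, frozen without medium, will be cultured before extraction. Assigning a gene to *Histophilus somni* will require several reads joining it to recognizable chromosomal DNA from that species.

In aerated glucose broth, *H. somni* DNA from some positive swabs, if not all, continues rising beyond the 10 h 16S plateau. Typical coverage at least triples by 14 h, so stopping earlier would sacrifice linking reads.

We will stir swabs vigorously in 14 mL brain heart infusion with 1% glucose at 35°C under breathable seals. Four known positives and one negative will first be followed individually by species-specific qPCR at 0, 8, 10, 12, 14 and 16 h. Once copies per mL confirm the timing, gene assignments will use 14 h harvests.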